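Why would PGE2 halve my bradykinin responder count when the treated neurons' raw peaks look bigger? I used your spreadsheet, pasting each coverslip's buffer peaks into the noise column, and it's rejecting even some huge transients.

Most likely PGE2 is making the neurons active during buffer addition, which is itself a mechanical stimulus, so the noise column contains real calcium transients. If the cutoff is calculated from that column, treated coverslips face a higher bar and even huge responses fail. That would be a flaw in the spreadsheet's method, so don't trust the halving yet.

Compare the cutoffs between groups, then look at the buffer traces behind the highest ones.

- If treated cutoffs are higher, cap every coverslip's cutoff with `=MIN(AVERAGE(noise)+3*STDEV(noise), cap)`. Fix one cap for both groups, above the noise in pooled vehicle buffer recordings but below clear responses. A ΔF/F0 of about 0.2 is a reasonable start, checked against traces scored blind. This won't work if noise and responses overlap heavily.
- If cutoffs are similar, check whether PGE2 raised resting calcium, which can make raw peaks bigger but ΔF/F0 smaller. Measure the rise from just before bradykinin and normalize to the pre-PGE2 baseline, if recorded.
- If a rejected peak exceeds its cutoff, check for shifted formula references or values pasted as text. Buffer and bradykinin peaks also need matching units.

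Rescore every coverslip using equally long buffer and bradykinin windows. Separately report the percentage whose buffer peak exceeds the cap, so mechanical or spontaneous firing isn't mistaken for bradykinin sensitization. Keep the buffer-active cells flagged rather than dropping them, since they may be your most sensitized neurons, but check whether the result holds without them and with slightly different caps.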